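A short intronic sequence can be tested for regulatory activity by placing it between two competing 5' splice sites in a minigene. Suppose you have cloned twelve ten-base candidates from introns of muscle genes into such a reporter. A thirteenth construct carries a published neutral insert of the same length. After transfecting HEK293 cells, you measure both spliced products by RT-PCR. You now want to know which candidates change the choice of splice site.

Establish the baseline before scoring any candidate. An insert published as neutral may have been checked only for exonic enhancers and silencers. Intronic motifs are five to seven bases long and number in the hundreds, so ten bases can easily hold one. Between competing sites, they usually suppress the intron-proximal site. Against such a control, true suppressors appear inactive and inert sequences appear to be enhancers.

Screen every control, with its cloning junctions, against exonic motifs and all members of each conserved intronic motif family. Because some inserts act without a recognized motif, transfect six to nine unrelated, length-matched controls in triplicate. Calculate distal / (distal + proximal) for each. Reclassify a control only if it both matches a motif and shifts splicing as predicted, and report that decision along with any unexplained outliers.

Compare candidates with the mean of the remaining controls by t test at p below 0.01, judging effect sizes against the spread among controls. Then repeat against the most suppressive remaining control. Bias varies with context, so measure it in your own reporter.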